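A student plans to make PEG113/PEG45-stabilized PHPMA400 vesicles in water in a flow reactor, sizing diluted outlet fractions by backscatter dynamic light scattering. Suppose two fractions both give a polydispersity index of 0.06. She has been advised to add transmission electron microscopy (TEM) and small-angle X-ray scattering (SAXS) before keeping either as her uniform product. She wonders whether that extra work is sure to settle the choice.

**Will the extra measurements work?**

Yes. Together they distinguish batches that differ in shape or spread despite identical indices, though she may need synchrotron SAXS.

**Why is 0.06 insufficient?**

In these dispersions, spheres and vesicles together can give the same low index as uniform vesicles.

**How should she choose?**

She should reject mixtures by TEM, then fit the SAXS curves for the standard deviation of the mid-membrane radius relative to its mean. She should keep the vesicle-only fraction with the smaller spread, calling it narrow at about 15% or below.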